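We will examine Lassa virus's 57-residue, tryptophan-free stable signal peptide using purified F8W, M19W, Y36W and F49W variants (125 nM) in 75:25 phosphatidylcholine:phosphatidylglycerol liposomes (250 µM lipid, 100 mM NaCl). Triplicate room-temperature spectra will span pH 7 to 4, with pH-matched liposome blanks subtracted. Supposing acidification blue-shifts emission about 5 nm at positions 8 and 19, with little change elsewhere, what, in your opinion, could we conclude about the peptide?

The signal originates in one engineered tryptophan per peptide, so the first question is whether that residue creates the response. Three substitutions exchange one aromatic residue for another, and the fourth replaces hydrophobic methionine. None adds a group that titrates between pH 7 and 4. Tryptophan could modestly alter interfacial affinity, but two separate substitutions would have to produce a similar artificial acid response, which is less likely than both reporting a native tendency.

The peptide could next end up in the bilayer, in solution or in aggregates, and the spectrum averages all emitting populations. Acid-driven binding of previously free peptide could therefore give a blue shift. However, this is a very hydrophobic membrane peptide with a 2,000-fold excess of lipid, so a large free pool is unlikely. Wholesale binding or aggregation should also affect positions 36 and 49, which barely change.

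Finally, emission from 125 nM tryptophan is weak, and liposome scattering could distort its maximum. The pH-matched blanks remove most of that background, and any remainder should not single out two neighbouring probe sites.

The reasonable conclusion is that acidification produces a local change that places the N-terminal region, around residues 8 and 19, in a less polar average environment, while the surroundings of residues 36 and 49 change little. Closer association with, or modestly deeper insertion into, the bilayer is the likeliest explanation, and it probably applies to the unsubstituted peptide in these liposomes. A 5 nm shift does not by itself specify an insertion depth or a change in secondary structure.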